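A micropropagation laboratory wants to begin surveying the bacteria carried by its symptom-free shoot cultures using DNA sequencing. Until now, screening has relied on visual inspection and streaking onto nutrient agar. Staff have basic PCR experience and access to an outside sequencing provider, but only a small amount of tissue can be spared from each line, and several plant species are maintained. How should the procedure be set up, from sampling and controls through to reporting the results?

Use 16S amplicon sequencing alongside the agar screen, starting with a pilot of two or three lines per species. The main obstacles are abundant plant organelle DNA and reagent contaminants, which can both swamp sparse bacteria.

At subculture, aseptically collect 50 to 100 mg of trimmings, including stem bases, from three vessels per line, keeping them separate. Avoid agar and skip surface sterilization. Bead-beat and extract with one kit lot, eluting in 30 to 50 µL. Each batch needs an extraction blank, unused medium, a PCR negative and a diluted mock community, all sequenced. Tissue spiked with dilutions of a known bacterium establishes the detection limit.

Ask the provider for 799F/1193R at about 30 cycles and 30,000 to 50,000 reads per sample. These primers largely avoid chloroplasts, and the larger mitochondrial product can usually be removed on a gel. Success varies widely between plants, so check each species' host fraction in the pilot and adjust depth accordingly. If host reads still dominate, add blockers against whichever organelles remain to the first PCR. Use host-matched oligos with a 3′ C3 spacer to prevent extension, or costlier PNA blockers, checked against each species. Sequence about three extracts with and without them to confirm the gain and look for lost taxa. V4 primers with PNA blockers are a further fallback.

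Report genera, bacterial read counts and the number of positive vessels, classing each line as detected, not detected or inconclusive. Detection should require a repeatable signal clearly above the blanks, and a negative should never be called bacteria-free. DNA does not prove viability or harm, so before discarding stock, plate macerated tissue on R2A at 25 °C for three weeks, which catches slow growers that routine streaking misses.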